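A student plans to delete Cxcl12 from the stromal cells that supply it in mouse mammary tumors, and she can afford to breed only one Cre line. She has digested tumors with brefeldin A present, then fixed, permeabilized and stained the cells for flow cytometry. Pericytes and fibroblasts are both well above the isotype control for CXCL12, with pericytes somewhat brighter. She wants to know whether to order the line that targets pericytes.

**Question 1. Do these data justify the order?**

They do not. Permeabilized cells show both internal CXCL12 and CXCL12 held outside on receptors or heparan sulfate. Brefeldin A leaves that coating in place, and the isotype cannot expose it because the antibody binding is specific. She could delete the gene from cells that mainly collect the protein.

**Question 2. What should she measure first?**

She should divide each digest, staining one half cold and intact before fixation and permeabilization, and the other half afterward. Antibody concentration and settings must match, and each half needs its own background control. Subtracting the corrected surface median from the corrected total approximates each population's internal signal. She also needs Cxcl12 qPCR on sorted populations, including tumor and endothelial cells, because internal protein can be endocytosed.

**Question 3. Which result should decide the line?**

She should target the population in which internal protein and transcript are both high. Mostly surface staining with little transcript suggests capture, without excluding some synthesis. Evidence for unequal capture is narrow, so her own measurements must decide.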